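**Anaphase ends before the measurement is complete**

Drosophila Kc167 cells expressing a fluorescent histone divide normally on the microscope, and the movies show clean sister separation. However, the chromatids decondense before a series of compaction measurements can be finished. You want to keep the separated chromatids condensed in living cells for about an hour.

**Remedy:** Inhibit the proteasome with MG132, after finding how far ahead to add it. It must act once securin destruction has allowed separation, but while some cyclin B remains.

Adding it as sisters part can be much too late. Human U2OS and RPE1 cells arrest when dosed at onset or 1–2 minutes earlier, whereas Drosophila S2 cells need about 30–60 minutes of lead. That estimate rests on few cells and may not transfer to Kc167, so run a pilot.

1. Mark many metaphase cells and image them once without drug.
2. Add MG132 to 20 µM, note the time and leave it in.
3. Image every five minutes for at least two hours.
4. Plot each outcome against lead time, which is onset time minus addition time.
5. Find the window between normal exit and failure to leave metaphase.

In later sessions, dose a cohort and keep cells that separate within that window. Dose individually at onset only if it lies near zero. Compare compaction with untreated anaphases, because arrested cells retain Cdk1 activity.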